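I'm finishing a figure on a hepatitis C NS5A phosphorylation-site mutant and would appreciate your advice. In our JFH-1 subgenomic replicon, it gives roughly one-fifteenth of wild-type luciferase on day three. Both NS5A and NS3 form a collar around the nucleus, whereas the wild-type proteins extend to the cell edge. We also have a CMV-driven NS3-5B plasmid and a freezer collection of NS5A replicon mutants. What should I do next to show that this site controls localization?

A replicon that copies itself poorly makes less viral protein, and that alone can change its staining. Your key comparison is therefore with other, equally weak replicons.

Pick two from a functionally separate region, such as domain II. Divide day-three luciferase by four-hour luciferase, then by the wild-type ratio. Both should match your mutant on this measure and on an NS5A blot.

Stain all three alongside wild type, a phosphomimetic and a polymerase-dead background control, at comparable confluence. In randomly selected positive cells, measure each punctum's shortest distance to the nuclear edge, and count puncta separately. Compare per-cell summaries across independent electroporations.

A collar unique to your mutant means that reduced replication is not a sufficient explanation, although it does not show why replication fell. A collar shared by the controls leaves specificity unproven.

Treat the plasmid as supporting evidence, checking either outcome against the replicon. Some mutants cluster from plasmids only, and plasmid reports disagree for S225A, which clusters during replication. Experience across laboratories is mixed, so verify that your two controls agree.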